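Finding no clots in a rat's brain a day after injecting them into its artery, a hasty observer would decide that they never arrived. Yet small fibrin clots do arrive and block vessels, and can then be cleared within that day by an unknown route. More generally, an endpoint records both a disturbance and whatever the body has since done about it.

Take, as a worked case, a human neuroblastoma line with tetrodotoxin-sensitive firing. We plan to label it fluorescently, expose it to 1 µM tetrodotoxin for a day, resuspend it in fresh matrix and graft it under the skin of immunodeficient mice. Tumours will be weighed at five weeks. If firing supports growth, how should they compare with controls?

Five weeks gives the cells ample time to undo one day's treatment. The blocked channels resemble the blocked vessels, and normal-sized tumours could be misread just as the empty brain is. There is a further risk, since clots merely disappear whereas activity can overshoot. Mouse neuroendocrine small-cell lung cancer cells produce greater liver burden after such pretreatment, probably because they compensate for silencing. Neuroblastoma might also give larger tumours, falsely casting firing as a brake.

Earlier sampling rescues the clot experiment, but a growth assay needs continuing inhibition, because washout may stimulate. First compare colonies under vehicle, continuous block and washout, tracking the activity marker phospho-CREB before, during and after treatment. Neither prompt grafting nor a rest period can be assumed to avoid rebound. Since tetrodotoxin is too toxic systemically, express the inhibitory channel PSAM4-GlyR and confirm that uPSEM817 silences this line. Then pilot 0.3 mg/kg intraperitoneally, five days weekly during growth, with vehicle and channel-free controls.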